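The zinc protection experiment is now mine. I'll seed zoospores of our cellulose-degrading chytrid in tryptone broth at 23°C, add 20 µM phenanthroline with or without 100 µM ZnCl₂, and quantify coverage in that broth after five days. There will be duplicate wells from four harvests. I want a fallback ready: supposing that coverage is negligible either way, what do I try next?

Before reaching for more zinc, I should ask what a success must do to be seen. Here it has to clear two bars, surviving and then growing, though I'm asking about only one. Stacked requirements make real effects look rarer than they are. I remember that a fluorescent marker of DNA rearrangement in flies can remain off in certain neurons, perhaps silenced with the gene around it, so the rearrangement has to be checked another way.

Negligible coverage would be just as ambiguous. Those specks might be corpses or survivors in arrest, and by binning the plate I could throw away the very protection I'm seeking.

Since added metal can sustain chelator-treated zoospores without permitting growth, my next move uses the same plate. I'll record day five, put 1 mL of plain broth in place of the liquid in every well, and return any unattached spores after a gentle spin. Four days later I'll measure again, comparing zinc-treated wells with chelator-only wells changed in the same way. Only if neither recovers will I try less chelator or a shorter exposure.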